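Does a dark patch mean that nothing is there? Clumps of the protein huntingtin can look like hollow rings with one antibody, while another fills them in. The first antibody's site is probably less available in the interior, for reasons that remain unknown.

Similarly, the lipid carrier ApoE gives a weak blot signal with one antibody when it carries sialic acid sugars, which may cover the site. Trimming off the sugars strengthens the signal without adding any protein. In both cases, the target's condition affects how much is seen.

Exercise

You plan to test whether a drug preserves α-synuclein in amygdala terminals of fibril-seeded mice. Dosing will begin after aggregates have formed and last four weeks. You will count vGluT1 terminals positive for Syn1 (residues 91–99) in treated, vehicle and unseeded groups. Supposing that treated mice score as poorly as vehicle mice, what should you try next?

Solution

The verdict depends on one recognition site in an aggregating protein, and retained protein goes uncounted if that site is inaccessible. Here the fibril core, which borders the Syn1 epitope, may act like the huntingtin clump or the sugars. A drug that kept protein in terminals, but in aggregated form, could appear to retain nothing.

There is no sugar to trim, so borrow the huntingtin remedy. Before raising the dose, check the apparent depletion using an antibody to residues 130–140 on adjacent sections from all three groups. Measure intensity in every vGluT1 outline, since positive counts depend heavily on the antibody. Equal loss in treated and vehicle mice with both antibodies would support drug failure. A stronger C-terminal signal after treatment would suggest retained protein that Syn1 misses.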